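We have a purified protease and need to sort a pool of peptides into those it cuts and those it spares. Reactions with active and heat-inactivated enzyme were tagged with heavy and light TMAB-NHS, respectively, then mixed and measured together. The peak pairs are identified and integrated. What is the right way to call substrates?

The usual approach counts any shrunken heavy peak as cleavage, but labeling can shrink peaks too. TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys unequally between tags. Search for these products (+125.897 or +251.793 Da on Tyr and His, +24.995 Da on Cys). Then, by default, leave out all peptides bearing those residues, including the unmodified forms, which are the ones depleted. Score the others as 1 − heavy/light, and confirm with reversed tags. Describe the three residues as untested, since their absence says nothing about your protease.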